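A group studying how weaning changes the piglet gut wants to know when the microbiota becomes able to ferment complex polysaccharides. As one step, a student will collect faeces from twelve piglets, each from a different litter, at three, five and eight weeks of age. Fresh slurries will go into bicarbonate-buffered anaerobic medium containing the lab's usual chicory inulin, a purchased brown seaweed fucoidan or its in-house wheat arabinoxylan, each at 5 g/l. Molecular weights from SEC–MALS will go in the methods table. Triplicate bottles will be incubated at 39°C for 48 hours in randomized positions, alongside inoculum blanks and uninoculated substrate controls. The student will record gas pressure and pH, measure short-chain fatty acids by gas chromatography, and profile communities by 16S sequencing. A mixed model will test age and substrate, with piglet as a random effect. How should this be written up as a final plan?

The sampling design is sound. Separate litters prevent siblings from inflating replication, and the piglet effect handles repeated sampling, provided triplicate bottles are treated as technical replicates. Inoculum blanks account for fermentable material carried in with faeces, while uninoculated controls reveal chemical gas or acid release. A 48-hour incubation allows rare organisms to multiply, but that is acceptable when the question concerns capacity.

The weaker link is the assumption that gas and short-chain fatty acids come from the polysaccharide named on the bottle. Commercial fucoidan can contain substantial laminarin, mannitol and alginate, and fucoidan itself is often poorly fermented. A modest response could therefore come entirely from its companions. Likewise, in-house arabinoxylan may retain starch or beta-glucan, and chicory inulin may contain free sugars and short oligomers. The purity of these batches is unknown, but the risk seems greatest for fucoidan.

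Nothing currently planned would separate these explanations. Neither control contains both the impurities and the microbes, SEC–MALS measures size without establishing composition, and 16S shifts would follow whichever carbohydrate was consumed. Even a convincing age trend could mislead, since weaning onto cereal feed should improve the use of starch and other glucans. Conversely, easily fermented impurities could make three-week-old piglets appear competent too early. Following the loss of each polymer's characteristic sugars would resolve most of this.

That measurement would arrive late, however. If the stored samples showed hardly any fucose at the outset, could the work be repeated? The piglets would already have aged, and fresh slurries from before weaning could not be recovered. Nothing stated shows that this lot is poor, but nothing shows that it is mainly fucoidan either, and testing the powder is cheap by comparison.

The final plan should therefore make verification a condition of starting. Fucoidan is a sulfated, fucose-rich polymer, so the student should obtain a sugar analysis of the hydrolysed powder, including glucose and mannitol, together with its sulfur content. Results should be expressed per gram of powder. A lot with little fucose or sulfate, or one dominated by other carbohydrates, should be replaced whatever its molecular weight. With verified material, the animals, bottles, controls and mixed model can stay as proposed. Capacity should be assigned to the earliest age at which products exceed the blanks and each polymer's characteristic sugars decline over 48 hours.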